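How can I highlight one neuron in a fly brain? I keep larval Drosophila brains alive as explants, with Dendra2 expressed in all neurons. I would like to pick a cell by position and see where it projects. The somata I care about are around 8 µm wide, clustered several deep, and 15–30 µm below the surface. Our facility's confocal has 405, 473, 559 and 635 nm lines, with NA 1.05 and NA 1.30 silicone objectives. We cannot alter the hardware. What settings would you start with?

Best answer: The natural first attempt is a small region and the 405 nm laser turned low. But your region only limits where the focus travels. Violet light also converts protein on its way into and out of that focus, so you would probably get several red somata and be unable to assign the projections.

Use primed conversion. Blue light puts Dendra2 in a state lasting milliseconds, and red light finishes the conversion. Needing both probably explains why the effect concentrates at the focus. Your hardware can do it as it stands.

1. Choose the NA 1.30 objective. This matters greatly, because the zone is roughly 4 µm thick at shallow depth and about three times that at NA 1.05.
2. Mount the cluster against the coverslip, aiming for a target depth of about 20 µm. By 50 µm, expect the zone to double.
3. Use a power meter to set 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample, near 1:500. Software percentages vary between instruments.
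4. Select the fastest scan, about 2 µs per pixel.
5. Focus on the soma's center and draw a 4–5 µm circle inside it. Scan with both lasers on together for several seconds to a minute, looking at 559 nm between bouts.
6. If it is dim, keep scanning or repeat after half an hour. Leave the blue power alone, as raising it bleaches the protein. A weak red laser may need several minutes.
7. Collect a z-stack and look from the side for extra red cells.
8. Wait 2–4 hours for the neurites to fill.

The widths are based on gels, and the support in living tissue is limited to examples in zebrafish. Practice on spare brains to check selectivity, cell health and the shortest exposure you can detect.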